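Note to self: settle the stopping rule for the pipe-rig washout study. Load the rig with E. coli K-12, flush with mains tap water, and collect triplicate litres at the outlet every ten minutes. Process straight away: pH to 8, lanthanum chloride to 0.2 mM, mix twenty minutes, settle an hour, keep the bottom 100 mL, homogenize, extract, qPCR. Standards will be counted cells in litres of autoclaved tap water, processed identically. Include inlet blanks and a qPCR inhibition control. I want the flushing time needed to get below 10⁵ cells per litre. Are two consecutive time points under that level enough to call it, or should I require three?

A cell leaving the outlet lands in a litre of mains water, which ordinarily contains chlorine or chloramine. Nothing in the protocol removes it. The cell stays in that water through pH adjustment, twenty minutes of mixing and an hour of settling, so even immediate processing allows at least eighty minutes of further exposure. Death alone would not matter to qPCR, but continued oxidation can damage the target sequence and release DNA that may be recovered differently from intact cells.

A cell in a standard has an easier passage. Autoclaving removes free chlorine and much of any chloramine, so the subsequent steps take place with little oxidant. Heating can also precipitate carbonate and alter the water chemistry on which lanthanum floc formation depends. Identical handling therefore does not guarantee identical recovery.

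The likely chlorine bias is downward, and it may grow during the run. Early samples contain more cells and pipe debris to consume the disinfectant, whereas later, cleaner samples retain more of it. The curve could thus cross 10⁵ cells per litre while the true outlet concentration is still higher. The size of this risk depends on the local residual, which is not given.

Inlet blanks reveal background target but cannot reveal its loss. The inhibition control addresses lanthanum or other inhibitors carried into the reaction, but will amplify normally even if sample DNA was destroyed beforehand. Counting noise is a minor concern, since a litre at the threshold holds a hundred thousand cells and is collected in triplicate. A third time point would offer some protection against intermittent sloughing, but it would share any recovery bias with the first two, and nothing stated suggests a rebounding washout.

Put sodium thiosulfate in the collection bottles so that exposure ends at the outlet, and prepare the standards in unautoclaved inlet water, quenched the same way before the cells are added. With those two changes, accept two consecutive time points with all replicates below the threshold, and report the first as the flushing time.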